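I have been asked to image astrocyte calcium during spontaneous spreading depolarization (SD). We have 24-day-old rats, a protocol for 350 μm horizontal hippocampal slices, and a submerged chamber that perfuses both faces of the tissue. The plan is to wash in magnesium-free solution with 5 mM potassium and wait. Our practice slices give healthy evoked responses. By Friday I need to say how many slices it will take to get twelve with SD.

In this solution, species and chamber largely decide whether SD appears. Submerged rat slices give seizure-like events (SLEs) about three times in four, but little or no SD, even when young and perfused on both sides. I could use up our rats without capturing a wave.

The main job is therefore to change the preparation. Mouse slices give SD roughly 80% of the time with two-sided flow, against 20% with flow only on top. I will request mice and keep our chamber. That means about 12/0.8 = 15 slices, plus spares, spread across several animals.

If we must use rats, I can trigger SD with focal potassium, though it would no longer be spontaneous. A true interface chamber is another route, but it will not suit our immersion objective. Failing those, SLEs become the outcome.

I will perfuse at 5–7 mL/min and 32°C and record for the full hour, since first events in mice take around 35 minutes. The electrode goes in CA3, where SD usually starts. CA1 would miss about half.

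Both events begin with similar bursts, so I need DC recording and transmitted light. An SLE is a burst train above 1 Hz, lasting around 40 seconds, with a shift near −0.7 mV and almost simultaneous brightening of 2–4% across subfields. SD gives about −3 mV and brightening of 13–18% that travels at 3–4 mm/min. I will set cutoffs from our own distributions and score both events in every slice, because slices with SD tend to have fewer SLEs.

These rates rest on one laboratory's work, so I will check them in our first sessions. If we also try rats and see no SD, mice will be the positive control. I will report a 95% upper bound of about 3/n for n slices, noting that clustering by animal raises it.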